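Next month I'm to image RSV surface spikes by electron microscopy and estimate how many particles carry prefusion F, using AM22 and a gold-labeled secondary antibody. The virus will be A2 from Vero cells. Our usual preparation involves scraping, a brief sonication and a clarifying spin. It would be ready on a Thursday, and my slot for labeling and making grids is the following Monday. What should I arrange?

Most people would leave the tube unfixed in the refrigerator, hoping to keep the spikes native. If I do that, Monday's particles will have virtually no prefusion epitope left, and my gold counts will describe four days of storage. Sonication could leave me short of it before the wait even begins.

My best move is to make harvest day and grid day coincide. I'll request collection at 60–63 hours, with cold scraping and spinning and the sonicator left out, then label straight away.

If the dates can't move, I'll have the fresh material fixed with around 0.05% formaldehyde at 25 °C for 24 hours and dialyzed into 550 mM sodium chloride, with inactivation tested separately. That slows the epitope's disappearance. I won't borrow a strong microscopy fixative for this step, since too much formaldehyde can nearly abolish antibody binding to F.

Careful harvests sometimes start low too, so I'll compare AM22 with motavizumab by sandwich ELISA against stabilized prefusion F and report that ratio with my counts. First I'll ask to move my slot to Thursday.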